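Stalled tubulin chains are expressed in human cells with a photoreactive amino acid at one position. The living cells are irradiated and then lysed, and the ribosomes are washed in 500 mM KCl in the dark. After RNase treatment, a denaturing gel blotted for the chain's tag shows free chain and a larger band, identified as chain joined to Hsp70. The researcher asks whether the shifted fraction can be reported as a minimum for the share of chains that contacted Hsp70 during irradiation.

Let f be the fraction of chains that contact Hsp70 while the lamp is on, and let p be the probability that such a chain becomes covalently joined to it. If linked and free chains are recovered and detected equally, the shifted fraction is

S = shifted signal / total chain signal = pf.

Because p cannot exceed one, f is at least S.

This reasoning would fail if Hsp70 bound elsewhere added to the signal. That can happen when one counts all the Hsp70 co-purifying with salt-washed ribosomes, since loss of the 40S may uncover ribosomal sites for it. Here, however, the bond forms from within the chain, in living cells, before any washing. Hsp70 that later settles on the ribosome separates from it in the denaturing gel and carries no tag. It adds nothing to S.

The usual reading therefore stands. Quantify the bands within the blot's linear range, divide the Hsp70 adduct by the total tagged chain, and report that value as a lower bound on contact during irradiation.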